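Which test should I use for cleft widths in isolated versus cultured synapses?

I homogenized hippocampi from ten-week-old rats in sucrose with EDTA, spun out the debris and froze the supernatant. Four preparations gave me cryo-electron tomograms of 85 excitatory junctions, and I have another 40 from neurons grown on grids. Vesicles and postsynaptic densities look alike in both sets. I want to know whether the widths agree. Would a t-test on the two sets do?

**Best answer:** A two-group test could report general widening when only some of your terminals have changed. Junctions with an open postsynaptic patch can sit near 40 nm despite normal densities, whereas those with a closed compartment stay close to the intact 30 or so.

Score each as open, closed or unclear by scrolling through its volume. Calculate open minus closed within each preparation, then compare closed with cultured. The closed class is your internal control for age and buffer. This pattern is not widely replicated, so see whether all four preparations show it.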